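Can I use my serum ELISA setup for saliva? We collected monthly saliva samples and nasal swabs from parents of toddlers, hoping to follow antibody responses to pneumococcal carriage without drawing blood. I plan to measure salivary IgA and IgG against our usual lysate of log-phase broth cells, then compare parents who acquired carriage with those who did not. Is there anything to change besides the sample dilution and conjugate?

Yes, add a second coating made from biofilm cells. Carried pneumococci live in biofilms, and the serum antibodies they induce react better with lysate grown that way. With log-phase antigen alone, a real response to acquisition could look flat.

The benefit depends on the strain, so pick one that leaves a heavy crystal violet stain after washing. Grow it undisturbed on polystyrene for 24 hours in Todd-Hewitt broth plus 0.5% yeast extract, at 37°C with 5% CO₂. Rinse twice and harvest what sticks. Process that material and a log-phase culture of the same strain with identical lysis buffer, then coat separate wells overnight at 4°C using 2 µg/mL protein.

Titrate saliva afresh and run each specimen on both coatings, including blanks and a low-reactivity control. For each isotype, show both blank-subtracted values and the biofilm/broth ratio, omitting ratios with near-blank denominators.

Support for this is modest even in serum, and weaker for IgA than IgG. Your paired wells will show whether saliva benefits.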